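A comparator that shares the response under study takes that response out of the result. In nematode feeding experiments, L-glucose seems a pure osmotic control because worms cannot metabolise it. Yet it can reproduce a response to ordinary glucose, possibly through shared chemical reactivity, so subtracting it makes a real sugar effect dwindle.

Likewise, fluorescent dextran seems a passive reference for protein enrichment at the spindle of a worm embryo. For unknown reasons it gathers there too, and dividing by its signal can cancel real enrichment. Both references lack one activity and are wrongly presumed to lack all others.

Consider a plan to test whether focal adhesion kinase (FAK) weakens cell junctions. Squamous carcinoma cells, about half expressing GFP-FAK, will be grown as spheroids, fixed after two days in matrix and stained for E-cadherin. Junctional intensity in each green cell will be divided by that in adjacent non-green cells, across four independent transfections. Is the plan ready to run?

The denominator has been in contact with the treatment, and any response it makes will be credited, inverted, to the numerator. Lacking GFP no more guarantees inertness than escaping metabolism does. Just as dextran gathers alongside the protein, negative cells can lose E-cadherin in these cultures, while positive cells inside nests keep it. The ratio would suggest that FAK strengthens junctions. The evidence is mainly qualitative, and some negatives may have lost the transgene.

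The plan therefore needs changing, because a phenotype carried mainly by negative cells can reverse the conclusion. Unlike a sugar or tracer, this reference cannot be swapped for another within the sample, since every cell is exposed. Prepare separate GFP-only spheroids, matched for size and transfection efficiency. Using identical imaging settings, compare test with control for all cells, for positives and for negatives, matching interior, edge and detached positions. Drop the division by neighbours entirely.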